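Dear student,

A microbiologist seeing one plasmid band naturally assumes one plasmid. But a large circle, once opened by a nuclease, can migrate alongside a linear plasmid of similar size, leaving the gel with fewer bands than the cell has plasmids.

A protein chemist may likewise call the bottom layer of a sucrose gradient synuclein fibrils, although dense, non-fibrous clusters can settle there too. In both cases, arriving at the same place is mistaken for being the same thing.

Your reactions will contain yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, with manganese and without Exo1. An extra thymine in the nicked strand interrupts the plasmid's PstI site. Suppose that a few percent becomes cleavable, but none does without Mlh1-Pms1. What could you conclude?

Your fragments, like that band and that layer, can have two origins, so calling them all repair would overstate it. PstI nicks the insertion-free strand of unrepaired DNA, and a neighbouring Mlh1-Pms1 nick across from it completes a break. Omitting Mlh1-Pms1 removes both origins. You could conclude only that cleavage requires that protein.

To claim synthesis, withhold just the polymerase, leaving Msh2-Msh6 and the whole nicking apparatus in place. The excess cleavage in the complete reaction approximates repair. Resist subtracting a tube without Msh2-Msh6, where polymerase δ can displace more DNA and inflate background. Instead, substitute Msh2-Msh6(F337A), which fails at mispair binding but holds displacement down. Mispair-dependent repair should then disappear.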